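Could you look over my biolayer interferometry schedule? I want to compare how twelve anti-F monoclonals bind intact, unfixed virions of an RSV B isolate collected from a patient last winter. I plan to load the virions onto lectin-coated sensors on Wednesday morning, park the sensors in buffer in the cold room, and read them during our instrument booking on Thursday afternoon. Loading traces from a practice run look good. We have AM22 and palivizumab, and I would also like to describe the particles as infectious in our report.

Thursday's traces could make good prefusion-specific antibodies look like poor binders. Many RSV clinical isolates are less stable at 4 °C than at 20 °C, and a day of cold can strip a sensitive one of much of its prefusion signal. Total F remains, so good loading offers no reassurance.

1. Move sensor loading to Thursday, which is the most useful change. Work in PBS at a controlled 20 °C and aim to read within one to two hours, since prefusion F also declines at that temperature. Do not assume that ice is safe.

2. Before committing your panel, hold loaded sensors at 4 °C and at 20 °C. Test separate sets at baseline, 12 hours, 24 hours and the longest wait you intend. Count any cold purification as exposure. Passing at 12 hours does not validate a longer hold, because loss can appear later.

3. For each condition, read at least three sensors with prefusion-specific AM22 and three with palivizumab, which binds both conformations. Keep concentrations and read times fixed. Subtract the responses of virus-free sensors to obtain P and T, respectively.

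4. Calculate I = P/(P + T), then retention = I/I at baseline. This tracks relative change and does not give the true fraction of prefusion molecules.

5. Choose the condition with the best retention and adequate T. The cold room is acceptable if retention stays near 1 for the entire wait. If neither long hold passes, load just before reading.

6. Include both control antibodies in every run.

7. Titrate infectivity separately on an aliquot held the same way. Noninfectious particles can still bind AM22, and rewarming will not restore infectivity.

Isolates differ, and the conformational evidence is limited and comes from suspended virus. The buffer and timing are therefore starting points, and your pilot should decide what works on sensors.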